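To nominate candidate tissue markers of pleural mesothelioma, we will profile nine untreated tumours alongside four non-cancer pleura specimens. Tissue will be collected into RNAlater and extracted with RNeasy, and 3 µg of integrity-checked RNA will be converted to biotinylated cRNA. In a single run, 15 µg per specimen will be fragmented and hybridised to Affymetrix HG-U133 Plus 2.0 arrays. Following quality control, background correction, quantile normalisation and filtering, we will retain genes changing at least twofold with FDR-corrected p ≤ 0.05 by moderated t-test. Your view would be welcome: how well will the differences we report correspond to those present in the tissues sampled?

Let's follow a transcript from the moment its tissue loses blood supply. For some minutes the cell is warm, alive and increasingly hypoxic, and it starts making stress messages such as FOS and EGR1. Then RNAlater soaks in, stopping transcription and degradation. To distort our comparison broadly, we would need long delays or thick, poorly penetrated pieces, mainly in one group. Most messages have half-lives of hours, we collect straight into preservative and we check integrity, so our transcript very probably reaches extraction near its original abundance.

Next it is copied into biotinylated cRNA, fragmented and left overnight to find its probes. Could we invent a difference here? Copying efficiency and probe affinity vary with sequence, but our transcript meets the same chemistry whether it came from tumour or pleura, so those biases largely cancel in the ratio. With 3 µg we need only one round of linear amplification, and a single run avoids differences between batches. Technical scatter for a well-expressed gene is roughly 10–20%, while we require a consistent twofold shift. Cross-hybridisation can mislead for an occasional probe set, but background and saturation mostly shrink real differences. Quantile normalisation makes our measurements relative, and it would take a very lopsided transcriptome to push many unchanged genes past twofold.

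Finally, we ask which cell our transcript lived in. Non-cancer pleura is a thin mesothelial layer over connective tissue, vessels and fat, so some large differences will reflect cell mixture. Those differences really are present in the specimens, though, and matter only when we come to ask which cells express a candidate.

We should therefore expect good correspondence. Most reported genes will truly differ in the stated direction, and qPCR on the same RNA should confirm them, often with somewhat larger fold changes. We will miss some scarce or variable transcripts, but the plan is sound for nominating candidates.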